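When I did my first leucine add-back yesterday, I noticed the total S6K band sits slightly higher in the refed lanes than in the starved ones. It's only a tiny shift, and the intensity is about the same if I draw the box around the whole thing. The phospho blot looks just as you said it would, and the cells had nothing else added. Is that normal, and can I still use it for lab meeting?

Yes, that's normal, and the blot is fine for lab meeting. S6K picks up several phosphates when mTORC1 switches on, which slows it slightly on the gel. An upward shift with unchanged total intensity is just what you'd expect after leucine add-back, and it supports your phospho result.

Keep boxing the whole band, using the same box size and background subtraction in every lane. Divide phospho by total, then express that relative to the starved lanes.

On the slide, put the phospho blot above the total, crop loosely enough to show the shift, and label it as a single experiment with the starvation and refeeding times. If you'd like a clearer shift in your repeats, run an 8% gel a little longer.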